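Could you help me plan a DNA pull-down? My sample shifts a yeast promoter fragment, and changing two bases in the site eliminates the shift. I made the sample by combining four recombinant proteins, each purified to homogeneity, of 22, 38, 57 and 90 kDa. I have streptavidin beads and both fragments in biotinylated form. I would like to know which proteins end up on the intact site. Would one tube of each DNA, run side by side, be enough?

Yes, it would. Side-by-side pull-downs get into trouble with extracts, where hundreds of nonspecific binders obscure an unknown factor and a trace of it in the control can get it struck off the list. That is when it pays to preclear each half on one DNA and move its supernatant to the other. Your sample consists of four pure proteins that separate on a gel. There is no crowd of candidates, and you can measure each protein directly on both DNAs, so one round will do.

1. Load equal amounts of the two fragments onto equal portions of beads. Measure the unbound DNA to confirm matched loading, and wash it away. Include DNA-free beads to reveal sticking to the support.
2. Equilibrate the beads in your gel-shift buffer.
3. Assemble the protein mixture under the conditions that give the shift, including any competitor DNA. Save an input sample.
4. Divide the mixture equally among the tubes and rotate for 30 to 60 minutes at your usual binding temperature.
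5. Collect the beads and save the unbound material. Wash every tube three times, briefly and identically, with binding buffer.
6. Elute with equal volumes of buffer containing 1 M KCl, then desalt the eluates identically.
7. Run input, unbound material and eluates on SDS-PAGE beside the individual proteins. Stain the gel and quantify each band within the linear range.
8. Repeat independently and compare wild-type with mutant recovery for each protein.

Proteins consistently enriched on the intact site are your candidate members of the complex. A faint band in the mutant lane does not disqualify one, whereas equal recovery suggests nonspecific binding. Enrichment does not prove direct DNA contact, since a protein may ride on a partner. Finish by omitting each protein in turn from the gel-shift reaction to learn which are required.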